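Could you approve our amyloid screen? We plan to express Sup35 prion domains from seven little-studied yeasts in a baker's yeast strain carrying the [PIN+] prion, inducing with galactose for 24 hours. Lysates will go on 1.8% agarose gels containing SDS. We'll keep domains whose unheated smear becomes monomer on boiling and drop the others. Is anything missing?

Most people would ask about nucleation, but your host already supplies a resident prion to help with that.

My concern is that one expected behaviour decides which unknowns get dropped. A rule drawn from ordinary cases is blind to any class that works differently. Geneticists who search only essential genes for a temperature-sensitive mutation can miss a gene needed only in the heat. Your demand for collapse could similarly label the sturdiest amyloids as non-amyloid.

Divergent prion domains can make amyloid that only partly dissolves on boiling, and some gives no smear until boiled. That rests on one ortholog, but allowing for it is cheap. For every domain, run unheated and boiled aliquots together after 7 minutes in 1% SDS. Make sure a heat-sensitive amyloid control collapses. Then keep anything with a polymer smear in either lane, even if the unheated lane is blank, and follow up with thioflavin T.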